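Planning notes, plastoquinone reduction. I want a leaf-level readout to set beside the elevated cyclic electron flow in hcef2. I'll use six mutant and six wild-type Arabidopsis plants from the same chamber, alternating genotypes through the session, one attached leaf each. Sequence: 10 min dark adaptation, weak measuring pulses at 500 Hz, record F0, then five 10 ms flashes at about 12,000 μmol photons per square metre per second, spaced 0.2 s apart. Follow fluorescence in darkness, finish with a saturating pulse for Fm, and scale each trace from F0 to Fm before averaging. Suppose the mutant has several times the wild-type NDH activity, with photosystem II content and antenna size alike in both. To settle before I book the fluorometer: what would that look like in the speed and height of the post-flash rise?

A post-flash rise appears when stromal electrons return to plastoquinone in darkness and the increasingly reduced pool shifts QA towards its reduced, more fluorescent state. The five flashes total only 50 ms, but each drives several turnovers. With carbon fixation largely inactive after dark adaptation, they should leave reductant available to NDH. Fluorescence should first fall as QA reoxidises, then rebound as electrons return.

One concern is that high NDH activity could keep some QA reduced through the ten dark minutes, inflating the mutant's F0. The effect can be sized with rough numbers. If true F0 is 0.20 of Fm and the rebound peaks at 0.28, the scaled height is 0.10. A baseline inflated to 0.22 lowers this to about 0.08. Erasing a twofold difference would require the baseline offset to be about half the mutant's true rise. That is unlikely, because QA holds electrons less readily than the pool, and oxidation continues in darkness while the donor supply dwindles. The bias would also tend to understate the mutant's response. A brief far-red exposure on a spare leaf would reveal any offset as a drop in F0.

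The measuring pulses could also drive some reduction themselves. However, weak pulses that give a flat baseline should contribute little, and similar photosystem II content and antenna size make that contribution comparable between genotypes.

The mutant should therefore show a faster and higher post-flash rise, with a steeper initial slope and probably an earlier peak, while the wild type gives a small, slow rebound. Neither measure need scale with the severalfold difference in NDH activity, since donor supply, competing oxidation and the nonlinear relation between pool reduction and fluorescence all shape the trace. The initial slope is the better comparative index, and the fluorometer can be booked for the sequence as planned.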